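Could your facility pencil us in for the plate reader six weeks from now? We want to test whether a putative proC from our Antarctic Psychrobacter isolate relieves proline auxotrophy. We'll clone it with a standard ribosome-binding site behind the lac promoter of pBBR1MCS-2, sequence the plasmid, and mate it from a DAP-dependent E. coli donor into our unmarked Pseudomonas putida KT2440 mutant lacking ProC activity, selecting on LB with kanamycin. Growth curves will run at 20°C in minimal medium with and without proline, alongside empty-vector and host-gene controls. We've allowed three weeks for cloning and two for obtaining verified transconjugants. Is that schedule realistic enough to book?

Three weeks is a comfortable allowance for amplifying a gene of roughly 800 bases, cloning it and sequencing the plasmid, probably with room for one retry. ProC is an ordinary soluble metabolic enzyme, so there is little reason to expect trouble maintaining it in E. coli.

Can the plasmid get stranded on its way to Pseudomonas? pBBR1MCS-2 is mobilizable and replicates in KT2440, and the usual DAP-dependent mating donors supply the transfer functions. On LB with kanamycin and no DAP, the donor cannot grow and plasmid-free recipients are inhibited. LB also supplies proline, so transconjugants can be recovered whether or not the candidate gene works. Mating, selection, restreaking and verification should take about one of the two weeks allowed.

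Once inside, will the gene become active protein? KT2440 lacks the E. coli Lac repressor, so the promoter should work without induction, and the supplied ribosome-binding site removes dependence on Psychrobacter translation signals. An Antarctic enzyme might be heat-labile, but warmer cloning and mating steps only need to preserve its DNA. Fresh protein will be made during the assay at 20°C, a reasonable temperature for both enzyme and host.

Could growth then reflect proline from somewhere else? A second reductase would matter, but the recipient is described as lacking ProC activity. Any residual synthesis or carryover from the starter culture would also appear in the empty-vector wells. Conversely, the host-gene control shows whether the upstream pathway supplies substrate and the vector supports rescue, while the proline-supplemented wells show whether the construct itself impairs growth. Because the mutant is unmarked, it carries no kanamycin cassette that would let plasmid-free cells pass selection.

Growth will be slower at 20°C, with curves plausibly taking two or three days, but that affects the length of the run rather than its start date. The preparation totals five weeks, each stage contains slack, and a sixth week remains in reserve.

The schedule is realistic, so book the plate reader for six weeks from now as planned.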